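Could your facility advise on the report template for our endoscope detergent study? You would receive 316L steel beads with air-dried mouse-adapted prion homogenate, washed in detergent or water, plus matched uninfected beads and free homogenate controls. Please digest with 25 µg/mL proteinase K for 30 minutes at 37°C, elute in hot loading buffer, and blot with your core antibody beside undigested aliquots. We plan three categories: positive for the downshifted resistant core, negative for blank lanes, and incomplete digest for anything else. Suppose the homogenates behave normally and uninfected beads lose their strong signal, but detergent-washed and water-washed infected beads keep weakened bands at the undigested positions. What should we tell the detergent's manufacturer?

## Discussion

Did the protease simply fail? The free homogenates behave normally, so the enzyme works. Did steel or drying protect protein in general? The uninfected beads lose a strong signal, which argues against that. Could the bands be proteinase K or other antibody background? Then I would expect them in the digested uninfected lanes too. What survives seems specific to infected material.

Why would it not shift down? The familiar shift comes from prions in suspension. There the protease can reach the flexible amino terminus and trim it, leaving the resistant core. Your material is aggregated and dried onto metal. Its cleavage sites may be buried against the steel or within the deposit. Molecules could then survive whole and be released only by the hot loading buffer. They would run at the undigested positions. The weakening could reflect loss of normal PrP and of the more exposed abnormal protein.

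What would the template do with that? It would call these lanes incomplete digests, which reads as a technical failure. That could discard the very evidence of contamination you are seeking. The water-washed beads matter here. They should retain prions, yet they show the same pattern. So the downshift is probably the wrong requirement for a positive on these beads.

Does this prove infectivity? No, a blot cannot. Nor can I rank detergent against water without quantifying the bands. Still, I think retained prion protein is considerably more likely than a failed assay.

I would change the template to count signal surviving digestion at either position as positive, provided matched uninfected beads clear. Tell the manufacturer that protease-resistant PrP, probably prion-associated, remained after the detergent wash, as it did after water. These results do not support a claim of prion removal. Any claim of inactivation would need a bioassay of the washed beads themselves.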